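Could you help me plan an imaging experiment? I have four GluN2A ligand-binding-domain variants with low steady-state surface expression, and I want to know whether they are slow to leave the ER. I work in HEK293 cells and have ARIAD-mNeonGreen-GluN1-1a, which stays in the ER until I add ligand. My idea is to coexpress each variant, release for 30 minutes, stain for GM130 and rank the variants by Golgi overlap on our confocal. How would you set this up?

Rank them by surface staining at 60 minutes. Golgi overlap measures export only when cargo builds up there, and wild-type GluN1/GluN2A can reach the HEK293 surface within an hour without detectable enrichment in the GM130 compartment. Expect a flat curve, on which normal and retained receptors could look identical.

1. Cotransfect your tagged GluN1-1a with untagged GluN2A at 1:2. Leave the ARIAD module on GluN1, since tagged GluN2A can leak out without ligand.
2. About 24 hours later, add 1 µM release ligand for 60 minutes. Include untreated cells for every variant, plus ligand-treated cells expressing GluN1-1a alone. Both should have essentially no surface signal.
3. Fix in 4% paraformaldehyde for seven minutes. Without permeabilizing, apply anti-mNeonGreen and a spectrally distinct secondary, then refix.
4. For each whole cell, divide background-subtracted surface staining by native mNeonGreen fluorescence, and normalize to released wild type. Aim for at least 50 cells per condition across independent transfections.
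5. Analyze the log-transformed values with variant and ligand as factors. A moderate defect may cost about a third of the signal, while a severe one leaves around a tenth or less.

Evidence for the flat curve is limited and results differ between labs, so check it in your cells. Stain wild type for surface receptor at 0, 30, 60 and 120 minutes. On parallel coverslips, follow mean mNeonGreen intensity inside the GM130 mask divided by that outside it through the first hour. Include GluN1/GluN3A, which does accumulate there, at 0 and 30 minutes. If its ratio rises while GluN1/GluN2A stays flat but reaches the surface, release worked and surface staining is the right readout. That would not prove Golgi bypass, because rapid transit could look the same.

Deficits resembling your steady-state ones support an early trafficking defect. Surface delivery does not isolate ER exit, however, so add an antibody-uptake assay if faster internalization is plausible.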